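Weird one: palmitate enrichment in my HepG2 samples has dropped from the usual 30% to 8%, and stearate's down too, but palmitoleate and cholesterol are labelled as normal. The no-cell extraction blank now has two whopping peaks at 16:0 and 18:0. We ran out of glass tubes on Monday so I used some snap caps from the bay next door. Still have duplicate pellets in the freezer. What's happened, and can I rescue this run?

The snap caps almost certainly leached unlabelled palmitate and stearate, common plastic additives, diluting your enrichment. That explains the blank and the normal palmitoleate and cholesterol.

- Re-extract the duplicate pellets in solvent-rinsed glass with PTFE-lined caps, using glass pipettes. If they're frozen in plastic, transfer them in cold PBS before adding solvent.
- Before using those pellets, run blanks in glass and snap caps side by side. If glass is dirty too, try fresh solvents and derivatisation reagent.
- Keep this run's palmitoleate and cholesterol data, provided the blank is clean there.

If the duplicates fail, you can subtract the blank's isotopologue areas, scaled to your internal standard, but leaching varies between tubes, so treat that as a rough estimate. Rerunning the existing extracts won't help.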